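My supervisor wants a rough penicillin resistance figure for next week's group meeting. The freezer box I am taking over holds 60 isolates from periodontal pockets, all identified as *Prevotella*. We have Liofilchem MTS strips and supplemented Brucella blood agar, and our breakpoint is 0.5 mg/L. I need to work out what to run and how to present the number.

Ordinarily I would read the strips and count resistant isolates. The weakness of that approach is that, across mixed rare, fastidious anaerobes and *Capnocytophaga*, it misses about half the penicillin resistance seen by agar dilution, so the susceptible isolates need retesting. But the gap depends on genus, and my box contains only *Prevotella*, where the two methods give nearly the same rate. Pouring dilution plates would add little to a rough figure. I will run the strips with controls, divide the resistant count by 60 and present it as a strip-based estimate.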